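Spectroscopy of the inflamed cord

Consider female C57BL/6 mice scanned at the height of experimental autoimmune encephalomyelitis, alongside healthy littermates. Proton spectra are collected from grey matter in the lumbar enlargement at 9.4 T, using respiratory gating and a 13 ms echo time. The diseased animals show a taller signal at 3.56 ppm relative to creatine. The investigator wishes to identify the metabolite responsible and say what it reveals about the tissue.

Include glycine alongside myo-inositol in the sequence-matched basis before fitting anything. Glycine appears to be the main source of this signal in lumbar grey matter, and the customary brain assignment risks turning a glycine increase into a false claim about glia.

Use consistently placed voxels with water linewidths of about 28 Hz or less, and confirm stable creatine/water. Carry the fit to 4.2 ppm, since a true myo-inositol increase must also appear at 4.06 ppm. Report how many estimates per group have Cramér-Rao bounds within about 15%. Where few myo-inositol values qualify, record its change as undetermined.

Support for the assignment is still narrow, so test it. Removing glycine should clearly worsen residuals at 3.45–3.65 ppm in cord but not in hippocampus. In phantoms and animals, an echo time near 30 ms should suppress myo-inositol while leaving glycine visible.

The taller peak alone warrants the wording "probably glycine, with a possible myo-inositol contribution". It suggests altered amino acid metabolism during inflammation. Establishing gliosis requires independent evidence, such as glial staining.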